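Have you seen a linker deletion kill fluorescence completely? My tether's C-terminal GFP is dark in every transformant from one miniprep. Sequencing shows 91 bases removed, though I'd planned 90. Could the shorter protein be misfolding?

This is almost certainly a frameshift rather than misfolding. Removing 90 bases takes out exactly 30 codons, but removing 91 shifts the reading frame, so the ribosome reads the downstream sequence incorrectly and will usually hit a premature stop. GFP is never made, and every transformant is dark because they all received the same plasmid. An in-frame linker deletion can reduce the signal, but it rarely abolishes it.

Here is what I'd do:

1. Check the chromatogram at the junction. Clean, single peaks confirm the extra missing base, whereas a messy trace or a long run of one base deserves a read from the other direction. Translate the actual sequence from the start codon through GFP to see where the frame breaks.

2. Check your primers against the intended sequence. If the design is off by one, every clone will share the error and you need a corrected primer. If the design is right, the likely culprit is a truncated oligo or a base lost during joining, which is common with inverse PCR and blunt ligation.

3. If the primers are right, sequence four to six more colonies from the original cloning plate. There's a good chance that one is correct, making this the quickest fix. Retransforming the same miniprep won't help.

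4. If none is correct, restore the missing base by site-directed mutagenesis, or remake the deletion from the parent plasmid. Gibson assembly with overlaps of 20 to 30 bases is a good choice because the junction no longer depends on intact primer ends.

5. Sequence the whole coding region, or the whole plasmid, then transform it alongside the full-length tether as a positive control.

Only if a verified, in-frame clone is still dark would I consider folding or stability. In that case, an anti-GFP western blot will show whether the full-size fusion accumulates, and restoring five to ten flexible glycine and serine residues next to GFP is a sensible first fix.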